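An effect can vanish because the baseline has moved with it. Artificial saliva, used to deliver test products to oral cells, can by itself drive up the inflammatory messenger IL-8 in monolayers. This unexplained response leaves viability intact and can bury a product's effect.

Similarly, volunteers given a nature video as a control for induced detachment can become detached themselves when watching alone in low light, perhaps from immersion. The induction then seems weak. Neither comparison group is really being left alone.

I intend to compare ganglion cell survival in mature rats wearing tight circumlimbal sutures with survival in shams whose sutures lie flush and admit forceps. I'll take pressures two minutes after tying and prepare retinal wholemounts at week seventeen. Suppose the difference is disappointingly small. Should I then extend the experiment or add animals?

Both options trust a control that undergoes months of intervention. If it shares the injury, more time or replication will not restore the missing contrast. My flush loop stands where the saliva and video do, and could make substantial cell loss look trivial.

Such loops can leave pressure normal at surgery, then hold it at 20 mmHg or more from three to five weeks onward, even without eye growth. So I'd change the sham first, preferably now. I'll leave it very slack, with visible gaps over the conjunctiva, and retie any that settle flat. Since even slack loops sometimes fail, I'll record awake pressures weekly and require, by advance rule, 80% of readings below 20 mmHg.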